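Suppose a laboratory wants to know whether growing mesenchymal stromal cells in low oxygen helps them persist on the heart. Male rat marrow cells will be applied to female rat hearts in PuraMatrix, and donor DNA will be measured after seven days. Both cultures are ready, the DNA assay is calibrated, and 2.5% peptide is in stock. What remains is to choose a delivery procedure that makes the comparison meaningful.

Most people would first neutralize the acidic peptide to protect the cells. To see why that fails, consider where the signal comes from. Approximately,

living cells at day seven = cells applied × fraction surviving mixing × fraction retained early × later net persistence.

The question concerns the last factor, so both fractions must be high and similar between groups.

NaOH lowers the first fraction, probably through the compact aggregates it creates. Sonicating those aggregates restores that fraction, but the second is then close to zero, because the material leaves the heart within an hour. A cohesive coat seems to require assembly in place.

It follows that the peptide should stay unneutralized, with gelation starting just before use. Cells in Hanks' balanced salt solution supply the salt trigger and tolerate the resulting pH of 4–5 for an hour. The same fractions set the concentration at 0.8–1.0%, since retention suffers below that range and survival falls at 1.2% or above.

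Conservation of peptide then gives stock volume = final volume × target concentration ÷ stock concentration. For one heart at 0.9%, this is 80 × 0.9 ÷ 2.5, or about 29 µL.

1. Reduce the stock's viscosity by sonication and take 29 µL.
2. Add 11 µL of 36% sucrose to reach about 10% without gelling it.
3. Prepare one million cells in 40 µL of Hanks' solution.
4. Expose the heart, gently combine the portions, and spread them dropwise. They stay pipettable for at least twenty minutes.

Finally, verify both fractions for each culture, since low oxygen could change tolerance. Across several concentrations, measure cell death against saline at 10 and 60 minutes. Require 20 µL to hold on a vertical slide for five minutes, then confirm labeled cells on the heart after one closed-chest hour. Glass alone cannot establish retention, and donor DNA alone cannot establish that cells are alive.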